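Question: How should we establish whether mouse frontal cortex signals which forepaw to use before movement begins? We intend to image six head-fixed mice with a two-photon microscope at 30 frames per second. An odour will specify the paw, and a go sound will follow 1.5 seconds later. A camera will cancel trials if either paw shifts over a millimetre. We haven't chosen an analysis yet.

Best answer: Start from the fact that "before movement" will really mean "before movement exceeds an allowance". Within any allowance, behaviour can still sort itself by condition, and a recording sensitive to that behaviour inherits the sorting.

Your mice might slide the cued paw a fraction of a millimetre on smelling the odour. Cells that drive or sense the slide would be counted as selection cells, inflating your total. In monkeys, instruction-specific motion can survive even a 1–2% video threshold and may explain short-lived tuning after the cue. For your mice this is a suspicion, so build the analysis around testing it.

Record each paw's position and image luminance continuously, taking the reference before odour delivery so that early twitches aren't hidden. Mouse by mouse, train a linear discriminant to identify the instructed paw from motion in accepted trials, covering both odour and delay. Cross-validate it and compare with shuffled labels. Inspect the paws individually, since only one may move.

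Only then turn to the cells. Tuning confined to mice with predictive motion should be reported as possibly movement-related. Base your claim on tuning in mice whose motion decodes at chance, adding electromyography if you need to exclude pressing without displacement.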